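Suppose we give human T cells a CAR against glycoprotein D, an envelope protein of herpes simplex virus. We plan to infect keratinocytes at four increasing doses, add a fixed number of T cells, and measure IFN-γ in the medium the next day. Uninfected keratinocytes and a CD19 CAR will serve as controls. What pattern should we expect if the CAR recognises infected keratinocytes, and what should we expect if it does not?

Most people would first predict a rising curve for recognition and a flat one for its absence. Following the antigen through the well shows why the curve could rise in both cases.

A higher dose gives more cells displaying glycoprotein D. It also gives more free particles carrying that protein. Particles alone can be a stimulus: mouse T cells with the M11 CAR against murine cytomegalovirus glycoprotein B make IFN-γ and TNF-α in response to purified virions in vitro, and make more as the dose rises. For this human CAR, that is a risk to check.

Uninfected keratinocytes remove both possible triggers, and the CD19 CAR sees neither. These controls stay negative whichever trigger is at work. It follows that we must supply each source of antigen separately.

1. Supply particles alone. Incubate 50,000 T cells for 24 hours with medium or purified virions at a multiplicity of infection of 0.5–8, without keratinocytes. Compare specific-CAR, CD19-CAR and non-transduced cells, with 1 μg/mL anti-CD3 and anti-CD28 as the positive control. A virion response confined to the specific CAR means cell-free antigen is sufficient.
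2. Supply what the cultures release. Put T cells in cell-free supernatant from infected and uninfected keratinocytes, collected over the coculture interval. This asks whether enough antigen is shed, although a negative leaves open activation by virions concentrated near infected cells.
3. Supply cell-bound antigen alone, using virus-free targets that express glycoprotein D.
4. Return to infected cells. Stain them for surface glycoprotein D and measure specific lysis, for example by six-hour release of virus-encoded luciferase. Of the readouts in steps 3 and 4, only lysis tests the CAR against infected cells, though luciferase release can miss an active CAR.

If virions activate the CAR or remain untested, describe a rising curve as a response to infected cells, free virus or both. Base any claim of keratinocyte recognition on staining together with specific lysis.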